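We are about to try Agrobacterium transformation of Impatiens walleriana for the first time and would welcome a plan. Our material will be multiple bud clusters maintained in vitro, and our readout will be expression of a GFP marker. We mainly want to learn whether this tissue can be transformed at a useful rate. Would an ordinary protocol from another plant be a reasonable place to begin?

Borrow the outline, but let the tissue and bacteria stay together for six days. Most protocols stop at two or three. With these clusters, a co-culture of up to two days leaves no GFP signal, and you might conclude that they can't be transformed. Given six or seven, some 30% express the marker. Why they take so long is unknown, but you don't need the explanation to use the timing.

Make up half-strength MS at pH 5.4 with 30 g/L sucrose and 0.2 mM acetosyringone, and bring the bacteria to OD600 0.5 in it. Bathe pieces about 5 mm across for 30 minutes before pipetting them dry of suspension. For each 100 mm dish, use only filter paper and 40 µL of the medium. Store the dishes unlit at 24°C, and monitor moisture and bacterial growth.

When the six days are up, start shoot induction with 250 mg/L carbenicillin, adding 50 mg/L kanamycin if your construct confers resistance. Count the explants that fluoresce, and decide on the tissue's usefulness from that result.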